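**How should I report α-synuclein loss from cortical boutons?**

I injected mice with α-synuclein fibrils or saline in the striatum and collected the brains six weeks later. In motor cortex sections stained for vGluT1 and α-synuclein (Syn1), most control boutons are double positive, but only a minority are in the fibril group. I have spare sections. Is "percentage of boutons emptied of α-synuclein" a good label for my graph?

**Best answer:** Not yet. Syn1 binds residues 91–99, beside the fibril core, so aggregation may hide its epitope and make occupied boutons look empty. Stain adjacent sections from every mouse for vGluT1 and a C-terminal epitope, using Syn9027 (130–140), for example. For each antibody, report the positive fraction and intensity loss, 100 × (1 − fibril mean / saline mean). Lead with intensity, since antibodies can agree on dimming yet disagree sharply on counts. A decline with both supports depletion. Extra loss with Syn1 alone suggests masking, though it does not prove it.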